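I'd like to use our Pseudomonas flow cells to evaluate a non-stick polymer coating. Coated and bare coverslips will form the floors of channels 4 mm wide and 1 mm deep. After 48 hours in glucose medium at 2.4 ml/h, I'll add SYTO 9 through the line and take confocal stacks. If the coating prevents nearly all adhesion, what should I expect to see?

Possibly a fair amount of green. Your measurement assigns everything found in one place to one category, and when nothing separates true members from bystanders, the category swells. Cell biologists meet this when they call a supernatant "cytosol": small vesicles stay in it after a moderate spin, and their enclosed cargo is counted as free protein.

Your bystanders are bacteria that have merely settled. About 1 mPa of wall shear may leave them in place, and SYTO 9 stains them alive or dead. An excellent coating could therefore look mediocre, just as a severely defective mutant can look partly competent. I can't predict by how much.

Finish growth with a flush of warm, complete medium. On spare bare coverslips, find a faster flow that clears drifting cells without tearing established biofilm, then use that rate and duration everywhere. Return to 2.4 ml/h and stain with SYTO 9 plus propidium iodide. Count clumps as colonisation only if they have stayed put and are viable.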